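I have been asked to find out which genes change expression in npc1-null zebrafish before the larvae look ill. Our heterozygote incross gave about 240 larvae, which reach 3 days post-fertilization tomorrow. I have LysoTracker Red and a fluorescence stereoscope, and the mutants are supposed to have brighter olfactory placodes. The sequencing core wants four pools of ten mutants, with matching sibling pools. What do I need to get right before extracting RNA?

Everything depends on pure pools, because stray siblings will dilute expression differences. I cannot pick straight after staining, when mutants are only slightly brighter. What distinguishes them is how long they hold the dye.

After an hour in 1 µM LysoTracker Red and three rinses, I will leave the larvae in dye-free egg water for two hours, dark, at 28.5°C. Once wild types stained alongside have faded, I will collect larvae whose placodes still shine, expecting about sixty. Evidence for this sort is limited, so I will genotype some spares before pooling.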